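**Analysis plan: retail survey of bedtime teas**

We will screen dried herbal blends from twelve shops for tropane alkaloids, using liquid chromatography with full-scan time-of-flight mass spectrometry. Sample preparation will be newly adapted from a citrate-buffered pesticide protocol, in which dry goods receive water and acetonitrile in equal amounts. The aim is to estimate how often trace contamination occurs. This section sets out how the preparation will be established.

The water added to the dry blends is the step that needs attention. In citrate QuEChERS of herbal tea, it yields smaller peaks from tropane spikes than acetonitrile alone. Accurate mass measurement cannot restore signal lost before the ions reach the analyzer, so weak positives could go uncounted.

Development will therefore begin without water. A hydrated arm will run in parallel, matched for acetonitrile volume, salts and shaking time. In both arms, blank blend will be spiked either before extraction (A) or at the equivalent level in the final extract (B), and raw areas will be recorded. A reduced A/B with hydration will be read as added preparation loss, and a reduced B as added suppression.

Because spikes do not test release from plant tissue, both arms will also include a homogenized, naturally contaminated blend, quantified against each arm's own matrix-matched standards.

We will fix one preparation and determine its detection limits before opening the survey samples. It will be the water-free one unless this comparison supports hydration.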